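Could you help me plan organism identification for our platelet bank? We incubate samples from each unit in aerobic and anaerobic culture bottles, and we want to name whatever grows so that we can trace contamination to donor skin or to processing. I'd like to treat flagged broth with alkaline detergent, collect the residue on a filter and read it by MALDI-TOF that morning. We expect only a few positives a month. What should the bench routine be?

Plate untreated broth from every flagged bottle, aerobically and anaerobically, at the moment you start the filter preparation.

The reason is *Cutibacterium acnes*, a skin organism and a common platelet contaminant. In blood cultures, Brij 97/CAPS lysis followed by filtration identifies most species but misses this one, even with formic acid. Its colonies are identified normally. For platelets and your own buffer, assume neither success nor failure, because relying on filters alone could hide the very organism that points to donor skin.

Report direct identifications as they come, and log blanks as unresolved. Read colonies from those bottles with the same instrument and database. Most need another 18–48 hours, but keep the anaerobic plates longer for *C. acnes*.

Labs get differing results, so also seed a few bottles containing platelet material with *C. acnes* and compare the two routes. The colonies should give the right name. If the filters do not, make the anaerobic plate your source for that species, and wait for it before assigning a contamination source.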